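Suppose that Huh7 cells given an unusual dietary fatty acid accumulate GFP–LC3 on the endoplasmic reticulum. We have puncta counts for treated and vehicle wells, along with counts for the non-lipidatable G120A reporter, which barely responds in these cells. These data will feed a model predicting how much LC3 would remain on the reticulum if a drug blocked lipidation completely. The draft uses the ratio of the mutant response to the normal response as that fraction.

Measure both reporters in ATG5-knockout cells before making this prediction. The reason follows from what produces a count.

Write treated puncta per cell as P = B + I, where B is the baseline and I is induction. Each term depends on both the reporter and the cell containing it. The draft measures I for an unlipidated reporter surrounded by endogenous lipidated LC3. The prediction needs I when no LC3 is lipidated.

To see how these could differ, imagine limited binding sites. Let u and L be the amounts of unlipidated reporter and lipidated LC3, each weighted by affinity. The reporter occupies a fraction u/(1 + u + L). A large L pushes this toward zero, whereas removing lipidation leaves u/(1 + u), which may be substantial. Neither replication nor matched reporter expression removes L.

The procedure follows:

1. Set L to zero with an ATG5 knockout. Confirm by immunoblot that LC3-II is absent even after chloroquine.
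2. Express each reporter separately in knockout and parental cells.
3. Give all four combinations vehicle, fatty acid or two hours of starvation, making twelve groups. Only parental cells with normal GFP–LC3 should respond to starvation.
4. Calculate I = P − B using each combination's own vehicle count, since p62 aggregates can raise B in knockouts.
5. Verify that puncta lie on the reticulum. Extract with saponin and blot retained endogenous LC3 against a membrane protein. Induced LC3-I retention without LC3-II in knockouts supports independent association, and parental retention argues against a knockout artifact.

If both reporters respond in knockouts, the draft's prediction of almost nothing is unsound. If neither responds and the target membranes persist, it gains support. If only the normal reporter responds there, investigate residual or ATG5-independent lipidation.

The competition equation is only illustrative. That mechanism is untested, and evidence for masking is narrow, so build the model on the measured responses.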